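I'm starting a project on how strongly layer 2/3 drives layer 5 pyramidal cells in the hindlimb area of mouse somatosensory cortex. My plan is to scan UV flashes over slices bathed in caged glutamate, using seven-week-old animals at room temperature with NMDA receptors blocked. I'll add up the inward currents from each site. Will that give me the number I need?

Those flashes also recruit parvalbumin (PV) inhibition, so expect to miss about a third of the layer 2/3 input you would detect with PV cells silenced. Inject PV-Cre mice with Cre-dependent eNpHR3.0 virus 2–4 weeks ahead. Map each cell with and without full-field 593 nm light, from 7 ms before to 60 ms after each flash, strong enough to stop labeled PV cells spiking. The gain might reflect extra spikes per presynaptic cell and need not mean additional connections. Give both maps, broken down by layer.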